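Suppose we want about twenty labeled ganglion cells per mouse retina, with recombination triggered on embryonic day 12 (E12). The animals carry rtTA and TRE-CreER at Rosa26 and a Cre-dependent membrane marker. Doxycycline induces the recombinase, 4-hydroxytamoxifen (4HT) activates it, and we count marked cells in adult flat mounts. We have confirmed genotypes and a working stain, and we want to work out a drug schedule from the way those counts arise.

A cell becomes labeled only if it, or an ancestor, could still express CreER when 4HT arrived. As a rough model, write

Expected count = M × f × r,

where M is the number of ganglion cells, f is the fraction from lineages that remained inducible, and r is the probability of recombination in those lineages.

Raising 4HT increases r. However, f depends on earlier history, because an idle Tet promoter loses inducibility during development. Epigenetic silencing is the likely cause, though this is inferred. If doxycycline starts after about E5, f approaches zero, and no value of r rescues the product. Giving doxycycline just before injection therefore fails.

Exposure from conception preserves inducibility but permits some recombination without 4HT, which blurs timing. The compromise is to start at E2–E4.

Accordingly, begin at E3 by plug date, piloting 1 mg/mL in water through E13. Keep this fixed and adjust r with one intraperitoneal 4HT injection at E12. Check background with doxycycline alone, and confirm that labeling is possible with doxycycline from conception plus 4HT.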